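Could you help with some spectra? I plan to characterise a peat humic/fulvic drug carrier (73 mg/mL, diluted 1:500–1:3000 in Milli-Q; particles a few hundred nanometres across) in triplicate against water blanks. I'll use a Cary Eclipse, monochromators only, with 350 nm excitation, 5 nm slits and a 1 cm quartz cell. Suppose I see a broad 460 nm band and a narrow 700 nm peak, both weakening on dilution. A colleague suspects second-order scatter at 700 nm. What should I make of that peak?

Your colleague is almost certainly right. Treat the 700 nm peak as scattered 350 nm excitation light, and don't assign it to the carrier's fluorescence.

A grating set to pass 700 nm in first order also passes 350 nm in second order. For that to produce a peak, plenty of excitation light must reach the emission monochromator, with nothing to block it. Both conditions hold here, because particles a few hundred nanometres across scatter strongly and you are using no filter. The shape fits too. Humic fluorescence is broad, like your 460 nm band, whereas scatter gives a narrow line, roughly as wide as the slits allow, at exactly twice the excitation wavelength.

Weakening on dilution doesn't distinguish the two, since you are diluting the scattering particles along with the fluorophores. Subtracting the water blank won't remove the peak either, because the blank lacks those particles, and triplicates will simply reproduce it.

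To confirm this, move the excitation to 330 nm and then 370 nm. Second-order scatter will move to 660 and 740 nm, whereas a real narrow emission line would stay near 700 nm. Then return to 350 nm and put a long-pass filter with a cut-on around 400 nm in the emission path, or select a built-in emission filter that blocks 350 nm. The peak should vanish, leaving the 460 nm band largely unchanged apart from its blue edge.

For the characterisation itself, record filtered spectra or end the scans at about 650 nm. Report the broad 460 nm band as typical humic/fulvic fluorescence, and if you show an unfiltered spectrum, label the 700 nm feature as second-order scatter.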